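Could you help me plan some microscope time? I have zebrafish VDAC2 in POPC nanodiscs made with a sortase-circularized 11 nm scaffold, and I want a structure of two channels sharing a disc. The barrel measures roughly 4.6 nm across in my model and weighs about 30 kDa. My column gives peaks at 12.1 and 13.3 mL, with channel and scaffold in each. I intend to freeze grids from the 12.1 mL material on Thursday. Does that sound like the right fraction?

Please freeze both, and screen the 13.3 mL material first. Your belt cannot expand to admit another channel, so lipid has to make way, and the paired discs may be the slower ones.

The geometry points that way. Two barrels span 9.2 nm in a bilayer about 9 nm wide. For n channels, the lipid number is approximately 2(64 − 17n)/0.6, using the bilayer area, full barrel footprint and area per lipid in nm². The second channel thus costs about 55 lipids, or 40 kDa, while adding only 30 kDa. Becoming oval squeezes out more.

Before Thursday, run each fraction beside known amounts of VDAC2 and scaffold. Convert the bands to moles and double the channel-to-scaffold ratio. Equal molar amounts indicate two channels per disc.

At the microscope, take a short dataset from each fraction and count rings in the class averages. Let that decide the long collection, since reversed elution has little precedent so far.

Finally, don't reject the late fraction if it matches single-channel discs made with a 9 nm scaffold. Your pairs could run there too.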